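A tethering assay is meant to tell you whether a protein links membranes together. Give the yeast complex CORVET artificial vesicles designed for its relative HOPS, and it can look dead. It needs five to ten times more of one signalling lipid, and even that fails unless the surrounding lipids suit it.

Sparse labelling of neurons has a similar difficulty. A dilute driver vector switches on a fluorescent one, but the dilution that works in the hippocampus can leave infected cerebellar Purkinje cells dark, probably because they need more copies to trip the switch. In both cases, a recipe made for an easy responder turns "needs more" into "does nothing".

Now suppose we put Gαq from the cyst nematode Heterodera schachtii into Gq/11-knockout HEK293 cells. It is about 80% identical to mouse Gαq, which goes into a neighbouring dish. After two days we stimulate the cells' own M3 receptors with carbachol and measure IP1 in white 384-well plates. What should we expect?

You might guess a somewhat smaller response. But the mouse protein is our HOPS, or our hippocampus, and the conditions were chosen for it. The nematode curve may be entirely flat, and we would write off a working protein.

The analogy won't tell you the cure, since even 100 µM carbachol can fail. This protein can stay silent with the folding chaperone RIC-8A alone, or with extra M3 alone, yet respond with both. Possibly folding and receptor coupling each limit it.

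So supply both from the outset: 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector per 10 cm dish. Laboratories differ on this, so check neither, each and both, comparing every condition with its counterpart lacking Gαq.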